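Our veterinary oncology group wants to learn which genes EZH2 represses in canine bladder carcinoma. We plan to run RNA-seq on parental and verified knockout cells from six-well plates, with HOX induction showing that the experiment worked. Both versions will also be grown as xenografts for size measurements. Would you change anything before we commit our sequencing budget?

Use those xenografts for RNA too. In mouse lung adenocarcinoma, Ezh2 loss raises Hox in monolayers but not in tumoroids or tumors, whereas Foxp2 rises in all three. Whether formats agree in canine bladder cancer is unsettled, so don't assume your plates represent tumors.

Run RT-qPCR for FOXP2 and several HOX genes in both genotypes, from plates, tumoroids and freshly sorted xenograft cells. Make your positive control a gene that rises in both culture and tumor. Then sequence tumoroids and sorted cells, and pursue the increases they share.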